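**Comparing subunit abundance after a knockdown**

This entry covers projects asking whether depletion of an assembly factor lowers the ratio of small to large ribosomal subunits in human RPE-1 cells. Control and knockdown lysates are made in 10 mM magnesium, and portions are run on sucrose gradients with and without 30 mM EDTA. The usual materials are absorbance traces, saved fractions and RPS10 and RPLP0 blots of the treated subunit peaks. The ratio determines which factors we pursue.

1. Locate 18S and 28S rRNA in every gradient before calculating anything. EDTA slows subunit sedimentation, so native positions will mislead you.

2. Confirm that treated samples have intact rRNA and no remaining polysomes or 80S ribosomes. Degradation or incomplete dissociation would distort the totals.

3. Divide the baseline-corrected absorbance area of the treated 18S-containing peak by that of the 28S-containing peak, and compare this ratio between knockdown and control. Do not use the RPS10-to-RPLP0 ratio in those peaks. EDTA can remove essentially all RPS10 and some RPLP0, making even healthy cells seem short of small subunits.

4. Extend the blots to all fractions, including the loading zone, alongside input and the untreated series. Full-length RPS10 that shifts to the top, away from 18S, indicates release in the tube and should not be scored as failed assembly.

5. Measure release in control cells as signal in light fractions lacking the matching rRNA divided by total signal, correcting for the proportion loaded. Existing evidence is narrow and qualitative, so check retention for any substitute marker too.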